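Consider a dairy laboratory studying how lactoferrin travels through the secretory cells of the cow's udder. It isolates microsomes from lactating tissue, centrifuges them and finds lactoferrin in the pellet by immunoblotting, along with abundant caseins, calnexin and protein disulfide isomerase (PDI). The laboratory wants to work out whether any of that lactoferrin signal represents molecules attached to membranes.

Begin with the sources of the band:

Pellet signal = bound protein + enclosed protein + aggregated protein.

Flotation removes free aggregates, but anything travelling inside vesicles still rises. Floating signal therefore measures binding only once the vesicles are open and their contents dispersed. Carbonate at pH 11.2 leaves luminal residue in casein-rich organelles, even alongside saponin, DTT and 1 M KCl. Whether trapping or aggregation is responsible remains unproven, so address both.

Opening calls for 0.1% saponin. Dispersal calls for 20 mM EDTA to chelate micellar calcium, with 150 mM NaCl, 5 mM DTT and 0.3% Tween 20 in 25 mM HEPES-KOH pH 7.4. Treat 100 µg of protein in 250 µl of this mixture, with protease inhibitors, for 30 minutes at 4°C. Sediment (110,000 g, one hour), wash, and float from 60% sucrose beneath 40% and 10% layers (35,000 g, 15 hours).

Soluble PDI tracks leftover contents, so essentially all of it must be released while calnexin floats. Only then does floating lactoferrin suggest attachment, direct or indirect. The evidence is qualitative and concerns rat caseins, so validate these markers in bovine material.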